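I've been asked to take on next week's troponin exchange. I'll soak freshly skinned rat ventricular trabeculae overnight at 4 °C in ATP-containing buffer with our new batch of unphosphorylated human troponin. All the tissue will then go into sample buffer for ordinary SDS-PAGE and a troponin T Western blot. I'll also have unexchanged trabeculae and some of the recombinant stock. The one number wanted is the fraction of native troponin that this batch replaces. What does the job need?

My first thought is that this sort of exchange removes only about half of the phosphate on troponin I, leaving around 0.9 mol Pi/mol. That matters whenever someone treats the exchanged muscle as unphosphorylated, for instance as the starting point for a kinase response. For that purpose I would run a Phos-tag blot and, if phosphate remained, use lambda phosphatase just before measuring.

But I'm only being asked how much protein was replaced. Human and rat troponin T separate on an ordinary gel because the proteins themselves differ, and phosphate on troponin I doesn't enter into their ratio. The usual procedure answers the question, so these are my steps.

1. I'll carry out the overnight exchange as planned.
2. I'll wash the trabeculae thoroughly in relaxing solution, so that free human troponin isn't counted as incorporated.
3. I'll dissolve each trabecula separately in SDS sample buffer.
4. I'll load them beside unexchanged tissue, which marks the rat band, and recombinant stock, which marks the human band, and run the gel far enough to separate the two cleanly.
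5. I'll transfer the proteins, probe with an antibody that recognizes troponin T equally in both species, and take an unsaturated image.
6. I'll subtract background and calculate human/(human + rat) from the intensities in each exchanged lane. Both bands come from one lane, so differences in trabecula size cancel.

I'll hand over the fraction for each trabecula, along with the mean and spread, as the exchange efficiency of this batch.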